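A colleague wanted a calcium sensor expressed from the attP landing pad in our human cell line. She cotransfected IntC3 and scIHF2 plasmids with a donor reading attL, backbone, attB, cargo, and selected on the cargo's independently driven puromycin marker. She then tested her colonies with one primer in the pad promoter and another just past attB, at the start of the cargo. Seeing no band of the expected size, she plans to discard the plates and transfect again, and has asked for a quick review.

She should keep the plates, because her PCR misses the likeliest product. Although attB is the natural partner of attP, IntC3 tends to use attL when a donor offers both, and it inserts the entire plasmid. Opening her donor at attL gives:

pad promoter – attP – backbone – unused attB – cargo – attL – pad reporter.

Her primers would then be a whole backbone apart, too far for a short extension.

She should retest the same DNA with a pad promoter primer facing a nearby backbone primer, and a primer at the cargo's far end facing one in the reporter. In parallel, she should keep her original pair and add a backbone-to-reporter pair. Whole-plasmid entry through attB gives both of these latter products, while a backbone-free insert gives the two cargo junctions.

Resistance alone does not establish targeting. Positives need subcloning, sequencing of both junctions, internal PCR, and a copy-number Southern with a fragment reaching into the genomic flank. The attL preference rests on limited evidence, so her own junction sequences should decide.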